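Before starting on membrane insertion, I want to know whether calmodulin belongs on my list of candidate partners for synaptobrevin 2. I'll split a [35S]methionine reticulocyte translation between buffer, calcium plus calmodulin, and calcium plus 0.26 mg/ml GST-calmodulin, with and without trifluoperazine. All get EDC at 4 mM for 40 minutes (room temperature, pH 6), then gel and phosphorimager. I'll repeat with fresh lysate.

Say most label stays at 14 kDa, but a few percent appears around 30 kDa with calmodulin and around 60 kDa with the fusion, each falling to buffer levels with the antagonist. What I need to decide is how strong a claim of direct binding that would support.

I first want to know what is in those shifted bands. Only the translation product is appreciably labelled, so they should contain synaptobrevin. Adding 17 kDa of calmodulin to 14 kDa gives about 31, and adding roughly 43 kDa of fusion gives about 57. EDC joins carboxyl groups to amines without leaving a spacer, so the linked proteins must have touched.

Could calcium instead be promoting a link to some lysate protein, or a synaptobrevin dimer near 28 kDa? Either might explain the lower band alone, but neither would move to 60 kDa when I change the mass of the added calmodulin. That shift identifies the partner, and the adduct with untagged calmodulin shows that GST isn't required.

Could I be trapping random collisions? Calmodulin is rich in carboxyl groups, pH 6 favours the chemistry, and a yield of a few percent sounds small. But the fusion is only about 6 µM, in a lysate with far more haemoglobin, so indiscriminate coupling should give other prominent adducts or a smear. Trifluoperazine also occupies calmodulin's hydrophobic pockets while leaving most of its carboxyl groups available, so it should not abolish mere collisional coupling. Low yields are normal for EDC and don't measure the fraction bound.

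My remaining concern is that, without membranes, the tail anchor is an available hydrophobic helix of the kind calmodulin readily binds. That would still be direct binding, though it limits what I can say about synaptobrevin already in a membrane.

I would put calmodulin on the list and state that it directly contacts newly synthesized synaptobrevin 2 in lysate containing calcium, in an antagonist-sensitive manner. That is good evidence of direct binding under these conditions. Affinity, binding site and relevance in cells remain open, and claiming calcium dependence would need a calmodulin plus EGTA lane.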